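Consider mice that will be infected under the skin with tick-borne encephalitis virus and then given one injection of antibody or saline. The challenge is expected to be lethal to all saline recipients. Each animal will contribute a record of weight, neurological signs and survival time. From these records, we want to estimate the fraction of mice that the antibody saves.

Let T be the day the last control dies. Treated mice alive then comprise a fraction P of the original group that will never succumb, and a fraction D that will succumb later. Ignoring unrelated deaths, survival is S(T) = P + D.

Thus S(T) measures protection only if D is zero, and looking healthy cannot establish that. With some lyssaviruses, apparently well mice relapse after a single antibody dose, and with one or more rabies strains occasional deaths come five to ten weeks after infection. Even those results depend on the lab, so for tick-borne encephalitis D must be measured.

At a later day t, S(t) = P + D − L(t), where L(t) is the fraction dying between T and t. As observation lengthens, L approaches D and S approaches P. Adding mice cannot remove the bias, whereas waiting reduces it.

So monitor early-dosed and later-dosed groups to about day 100, and calculate S(T) − S(100) for each. Attribute late losses to delayed disease when brain viral RNA is comparable to that of sick controls. Use each group's S(100) as the fraction protected over that period.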